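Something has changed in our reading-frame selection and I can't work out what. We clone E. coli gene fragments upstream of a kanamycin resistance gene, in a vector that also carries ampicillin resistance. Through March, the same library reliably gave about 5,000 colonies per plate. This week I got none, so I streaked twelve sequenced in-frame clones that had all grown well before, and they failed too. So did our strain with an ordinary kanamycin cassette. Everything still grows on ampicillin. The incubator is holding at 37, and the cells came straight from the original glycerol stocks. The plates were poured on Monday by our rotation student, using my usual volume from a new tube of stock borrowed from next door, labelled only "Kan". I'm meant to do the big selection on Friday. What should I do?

Remake the plates with kanamycin you've prepared yourself, because the borrowed tube is almost certainly the problem. Your ordinary kanamycin strain failed too, which points away from the library and reading frames, and growth on ampicillin shows that the cells are alive.

The likeliest explanation is a stronger stock. Labs keep kanamycin at anything from 10 to 100 mg/mL, so your usual volume could have delivered up to ten times the dose. An ordinary cassette usually tolerates a twofold error, though, so this would have to be a large overdose, or the tube may hold a different antibiotic. The other possibility is a slip in pouring, such as the wrong agar volume or recipe. Degraded kanamycin would give you extra growth. Ask next door what is in the tube, and go through the volumes with your student.

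Today, dissolve kanamycin sulfate in water at your old stock concentration, filter sterilise it, and add it to agar cooled to about 55 °C. Match the final concentration you used in March, since fusions can be much less resistant than a normal cassette. Pour enough for Friday, plus a few plates at half and twice that dose and some without drug.

Streak two or three proven in-frame clones, the cassette strain and a sensitive control, ideally an out-of-frame clone, on these and on Monday's plates. Plate a small library aliquot on the new batch too. If the resistant strains grow only on the new plates, the sensitive control dies on kanamycin, and the library gives roughly its usual count, discard Monday's batch and go ahead. Start by Wednesday if you can, to leave time for a repeat.

If the new plates also fail, look at the drug-free ones. No growth there implicates the medium, while good growth means you should recheck the dose calculation and try another lab's working plates. Postpone the big selection until the controls behave.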